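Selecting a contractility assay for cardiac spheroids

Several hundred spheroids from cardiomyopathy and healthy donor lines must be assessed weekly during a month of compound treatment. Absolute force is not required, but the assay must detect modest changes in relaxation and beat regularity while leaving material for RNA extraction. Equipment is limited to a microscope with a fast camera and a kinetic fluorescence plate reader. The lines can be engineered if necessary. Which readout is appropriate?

Label-free brightfield video with motion analysis is the best fit. It measures mechanical relaxation and beat timing, can be repeated weekly on the same spheroids, and leaves them intact for RNA extraction. No engineering is needed.

Keep one spheroid per well in 96-well round-bottom, low-attachment plates and record at 100 frames per second or more. Allow 20 to 30 seconds for relaxation, or 60 seconds for regularity, which means about five hours of recording for 300 spheroids, so stagger the plates. Maintain 37°C and CO2, equilibrate for 15 to 20 minutes, and image at a fixed interval after feeding and dosing. Cropping the field keeps file sizes manageable.

MUSCLEMOTION or an optical flow package will provide traces from which to extract relaxation time, relaxation velocity and beat interval variability. Relaxation depends on rate, so record spontaneous rhythm first and then pace a subset just above its natural rate. If pacing is unavailable, include rate as a covariate. Compare each spheroid with its own baseline and with vehicle controls on the same plate, treating donors and differentiations as the biological replicates.

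The plate reader is better when throughput becomes limiting or calcium handling is the question, provided it samples at roughly 50 Hz or faster. However, calcium transients can miss relaxation defects arising in the myofilaments. Dyes are best kept for terminal measurements on sister spheroids. An engineered GCaMP line permits repeated readings, but a month of added calcium buffering could alter the phenotype being measured.

Before committing, record about a dozen spheroids on consecutive days to establish repeatability, and confirm that 100 nM isoprenaline produces detectably faster relaxation. Trial the RNA extraction at the same time, since small spheroids may need pooling in groups of five to ten with a low-input kit.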